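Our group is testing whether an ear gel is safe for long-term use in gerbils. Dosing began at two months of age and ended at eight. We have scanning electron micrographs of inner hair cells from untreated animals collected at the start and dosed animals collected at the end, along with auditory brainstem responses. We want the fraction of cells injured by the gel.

Start with what produces the image. A cell's outline reflects its genetic background, cochlear position, age, viewing angle, and any injury. With background, position, and angle fixed, the comparison is roughly this:

Final treated shape − starting shape = age change + treatment change.

The age term cannot be set to zero just because adults hear well. In wild-type FVB/NJ mice, the inner hair cell cuticular plate can enlarge and form a small knob by about four months. That knowledge rests on one colony and cannot be assumed for gerbils, so you must measure their age term yourself.

1. Collect untreated eight-month-old gerbils of the same stock and image matching cochlear positions. This matters most, because comparing equal ages cancels the age term.

2. Derive your criteria from these animals, recording apical area and knobs separately at one viewing angle. Reconsider any criterion that labels many of them injured.

3. Because scanning records only the exterior, an intact plate and a disrupted one can give similar bulges. Examine radial sections by transmission electron microscopy. In mice, a homogeneous, dense matrix is normal, while discontinuity or displacement toward the cell border indicates pathology. Check this distinction against your gerbil controls.

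4. Internal disruption should also alter confocal labeling. Expect actin and spectrin throughout a normal plate, except at the former kinocilium site, with microtubules around it. Central gaps containing microtubules suggest remodeling. This pattern comes from mice up to two months old, so verify it too.

5. Plates and bundles need not change together, so calculate affected cells divided by examined cells for each, in both groups. Plot each fraction against brainstem response amplitude loss at the corresponding frequency. Bundle damage may track hearing when plate shape does not.

The excess over the eight-month controls, supported by the interior views, is your estimate of injury from treatment.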